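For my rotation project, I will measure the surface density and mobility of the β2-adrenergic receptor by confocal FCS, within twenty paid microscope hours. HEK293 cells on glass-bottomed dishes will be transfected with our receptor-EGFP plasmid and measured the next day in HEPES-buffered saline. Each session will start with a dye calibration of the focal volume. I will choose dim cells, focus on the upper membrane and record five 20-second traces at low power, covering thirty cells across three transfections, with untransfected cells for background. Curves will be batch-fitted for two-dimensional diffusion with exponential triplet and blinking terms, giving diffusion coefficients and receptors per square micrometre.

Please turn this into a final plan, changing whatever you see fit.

Reporting receptors per square micrometre of surface requires the fluctuating molecules to be in the plasma membrane, and nothing here establishes that. The confocal volume extends a micrometre or more axially, so it includes cytoplasm beneath the membrane. A day after transient transfection, an appreciable share of receptor-EGFP may be in the endoplasmic reticulum and transport vesicles. Receptors there can move on similar timescales to surface receptors, so the curves could fit well while giving an inflated density and a blended diffusion coefficient. I cannot predict the size of that error, but consider it the main risk. Choosing dim cells does not exclude it, and untransfected cells cannot reveal it.

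The other concerns are better covered. Dim cells should keep the correlation amplitude measurable, dye calibration supplies the beam waist, and triplet and blinking kinetics are much faster than membrane diffusion. At around 0.1 µm²/s, a receptor crosses the spot in roughly a tenth of a second, so five 20-second traces give a noisy but usable cell average. Low power limits bleaching, and serious bleaching or membrane drift will be visible in the intensity traces. Thirty cells need only fifty minutes of recording, leaving ample time for searching and alignment.

Before booking the microscope, I would replace EGFP with an extracellular N-terminal SNAP tag behind a signal peptide, so that a membrane-impermeant dye labels only surface receptors. This may cost two weeks of cloning but no paid hours. Label each dish just before use, wash thoroughly and measure within about thirty minutes to limit internalisation, treating untransfected cells identically. Use part of the first session to confirm that doubling the dye concentration no longer raises the average membrane signal, since incomplete labelling would undercount receptors. Then collect your thirty cells across three transfections as planned, fitting two-dimensional diffusion with the dark-state terms the new dye needs, and report the result as the density of mobile surface receptors in low-expressing cells.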